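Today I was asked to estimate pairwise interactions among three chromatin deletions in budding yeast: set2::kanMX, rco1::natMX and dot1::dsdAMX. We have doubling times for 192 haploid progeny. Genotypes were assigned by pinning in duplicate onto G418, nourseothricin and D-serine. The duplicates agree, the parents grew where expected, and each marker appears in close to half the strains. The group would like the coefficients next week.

Ordinarily I would feed the plate scores straight into a regression, but that assumes D-serine calls are as dependable as antibiotic calls, and they can be much worse. Our checks cannot settle this. Duplicates share systematic mistakes, the parents cover only two backgrounds, and false positives offset false negatives in the ratio. Random miscalls would weaken the DOT1 interactions, while miscalls concentrated in slow growers could invent one.

So the first job is PCR at DOT1 for all 192 phenotyped stocks, whether they scored resistant or sensitive. I will pair an outside primer with cassette-specific and gene-specific primers that yield distinguishable bands, alongside parental and no-template controls. Empty lanes need repeating, and strains showing both products need restreaking and a ploidy check. Around 30 strains covering all eight classes will test the antibiotic loci, with full typing wherever an error holds up.

Little is known about how often this happens, so I will count our disagreements by direction, plate and background, then retest them from single colonies. Plate, PCR and final calls get separate columns, and only resolved final calls enter the regression.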